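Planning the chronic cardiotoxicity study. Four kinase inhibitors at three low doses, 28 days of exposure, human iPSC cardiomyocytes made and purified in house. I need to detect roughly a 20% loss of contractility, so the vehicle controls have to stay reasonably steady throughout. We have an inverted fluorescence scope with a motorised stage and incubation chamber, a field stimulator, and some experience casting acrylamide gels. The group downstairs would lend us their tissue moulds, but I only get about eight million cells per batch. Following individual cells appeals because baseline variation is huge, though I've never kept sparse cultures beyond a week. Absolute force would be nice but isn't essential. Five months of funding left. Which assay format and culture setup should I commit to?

I'd commit to miniature engineered heart tissues on flexible posts. They routinely last beyond a month, and each serves as its own baseline, which gives you the main benefit of following individual cells. Sparse cells on acrylamide can be followed for about three weeks in a suitable medium, but most are lost along the way, enough to swamp a 20% effect, and reaching 28 days could use up your funding.

Ask downstairs today how many cells their moulds take. Twelve treatments, vehicle and a positive control at six tissues each make 84 tissues, or about five million cells at 60,000 apiece. Moulds needing half a million to a million give only 8 to 16 tissues per batch, so in that case buy or borrow a smaller format.

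Cast in fibrin with about 10% cardiac fibroblasts, keep aprotinin in the medium, and wait two to three weeks for force to level off before randomising. Film post deflection twice at baseline and then twice weekly, at 37°C and a fixed time after feeding, pacing just above the spontaneous rate, typically 1.5 Hz. Express each tissue relative to its baseline, then to matched vehicle controls. Post stiffness gives you absolute force too.

Renew drugs every two days, hold DMSO constant at 0.1% or less, and use around 100 nM doxorubicin as a starting positive control. PDMS absorbs many kinase inhibitors, so minimise the silicone in contact with medium and measure drug levels in spent medium if you can.

Spend the first seven weeks on a pilot while banking cells, aiming for at least 80% tissue survival and no more than about 10% scatter in the controls' change from baseline. At that level, six per group should detect 20% in a single comparison. Then run three overlapping batches, leaving the last month for analysis.

If small tissues aren't forming reliably by week four, switch to paced confluent monolayers in 96-well plates with video motion analysis. They use few cells, although they report motion rather than force and can peel, so plate spares.

If you still want a small single-cell arm, use patterned 10 kPa gels and keep the cells in glucose-free RPMI with B27 and 4 mM lactate after purification, since returning to glucose can make them weaken and die sooner. Start with at least three times the cells you need. The benefit varies between labs, so first check survival and force in vehicle controls in both media over the full 28 days.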